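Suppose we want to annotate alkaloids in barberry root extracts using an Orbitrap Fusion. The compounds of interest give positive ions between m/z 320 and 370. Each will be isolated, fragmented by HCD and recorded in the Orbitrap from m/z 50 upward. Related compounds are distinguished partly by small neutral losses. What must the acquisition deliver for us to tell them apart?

A fragment's peak height depends on how much of it forms and how well it is delivered and detected. A small neutral loss leaves a heavy fragment, so these alkaloids require good detection around m/z 300–350.

Starting at 50 appears to cover that region. On an affected Fusion, however, detection is poor above roughly 5 × F, where F is the scan's first mass. F = 50 puts that boundary near 250, below the fragments we need. F = 85 moves it to about 425, at the price of everything below 85.

This rule rests on a handful of spectra without quantification, and it does not hold in every lab. It does yield a testable prediction: raising F should strengthen ions above 250 while leaving those at 85–250 much the same.

Therefore, infuse a standard near 400 with fragments in both regions. Alternate F between 50 and 85 several times with other settings fixed, and compare absolute intensities. Choose 85 if the prediction holds reproducibly, and retain 50 if the heavy ions do not strengthen.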